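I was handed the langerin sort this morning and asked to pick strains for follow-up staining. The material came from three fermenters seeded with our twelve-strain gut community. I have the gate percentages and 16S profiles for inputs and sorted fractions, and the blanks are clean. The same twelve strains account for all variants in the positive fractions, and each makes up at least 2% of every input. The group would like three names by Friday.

Could ranking by enrichment leave anything out? It does when an organism goes undetected in the input and then keeps appearing among the positive cells. Such an organism has no usable denominator, yet it may bind wherever it came from, so it would need its own culture test. Here, though, everything in the positive fractions is already at 2% or more in every input. I have no discarded taxa to revisit, and the ordinary ranking covers the whole community.

For each fermenter I'll calculate f × p / u, taking f as the proportion of events in the positive gate, p as the strain's share of that fraction, and u as its input share. I'll average the three values and plot them against input abundance to make sure I am not just ranking commonness.

Then I'll thaw the top three and titrate langerin around the sorting concentration, with unstained and antibody-only tubes. I want to see staining drop with 20 µg/mL mannan and with 10 mM EGTA before calling it specific. The names can go out today.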